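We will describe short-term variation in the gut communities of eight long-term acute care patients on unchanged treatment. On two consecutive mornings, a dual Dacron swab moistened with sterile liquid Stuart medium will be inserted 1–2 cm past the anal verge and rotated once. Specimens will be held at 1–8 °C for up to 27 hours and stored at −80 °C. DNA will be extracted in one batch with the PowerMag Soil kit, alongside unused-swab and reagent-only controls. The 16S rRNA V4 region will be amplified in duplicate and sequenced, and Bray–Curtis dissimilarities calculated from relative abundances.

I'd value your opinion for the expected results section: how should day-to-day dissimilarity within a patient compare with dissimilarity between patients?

I'm following the bacteria from the rectum onto the swab first. At 1–2 cm, one rotation collects faecal residue, mucus and some anal skin organisms, leaving most luminal material behind. Could that misrepresent the gut? Somewhat, but to erase the comparison, skin organisms would have to dominate erratically or make everyone look alike. That surface is regularly coated with the patient's own faeces, and its mucosal community is also individual, so I'd expect an occasional poor swab rather than a general loss of identity.

Next the cells sit in Stuart medium, where they could multiply or die. It is non-nutritive and cold, so growth over 27 hours should be slight, and dead anaerobes still supply DNA. Freezing may rupture some cells, but their DNA stays with the specimen. At extraction, some material remains in the fibres and some tough cells resist bead beating. PCR then favours some templates, but these biases should be similar on both days.

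Reagent DNA could join the sample and dominate a nearly empty swab, although most rectal swabs should carry far more template than the blanks, and the controls will help identify exceptions. Finally, converting reads to proportions discards the total amount collected, so a heavier swab does not by itself increase Bray–Curtis dissimilarity. What survives is mainly each patient's composition, which should change little overnight on unchanged treatment.

I'd therefore write that within-patient dissimilarity is expected to be clearly lower than between-patient dissimilarity, as rough estimates 0.2–0.4 against 0.7–0.9. Some overlap could arise from a sparse swab or two patients dominated by the same organism. I'd describe the within-patient figure as including both sampling variation and true daily change.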